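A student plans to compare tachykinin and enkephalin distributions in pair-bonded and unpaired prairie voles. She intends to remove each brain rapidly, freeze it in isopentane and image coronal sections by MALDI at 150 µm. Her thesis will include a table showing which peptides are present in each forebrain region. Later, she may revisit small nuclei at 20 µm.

Question 1. What would her table get wrong if she rushed ahead?

It could list degraded peptides as absent, such as neuropeptide-γ, or enkephalins in the caudate-putamen. Peptidases keep cutting until the brain is frozen and probably become active again during section preparation.

Question 2. How should she collect the brains instead?

She should inactivate the enzymes first, using a conductive stabilizer already at 95 °C. Each brain enters the holder whole and fresh. She evacuates it and starts the structure-preserving program for fresh tissue no later than one minute after decapitation, with identical timing in both groups. Once the full cycle has heated the center, she freezes the brain and transfers it to −80 °C.

Question 3. What should she confirm before committing her animals?

The evidence is modest and comes from rats, so she should compare heated and snap-frozen voles. Region by region, the ratio of substance P(1–9) to full-length substance P should fall through both less fragment and more parent. Small cavities and drying should not spoil 150 µm images, but she must inspect the morphology before attempting 20 µm.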